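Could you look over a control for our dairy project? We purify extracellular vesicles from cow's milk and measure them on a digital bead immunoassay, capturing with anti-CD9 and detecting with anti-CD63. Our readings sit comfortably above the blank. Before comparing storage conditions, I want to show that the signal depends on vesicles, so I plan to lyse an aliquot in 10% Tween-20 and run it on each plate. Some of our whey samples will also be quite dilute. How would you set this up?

Make the negative control by sonicating for about 20 minutes, and leave the Tween-20 out. Your beads register anything bearing both CD9 and CD63. Tween-20 probably breaks a vesicle into several pieces that still qualify, so at concentrations up to 15% it can double or nearly triple the reading. Signal disappears only when pieces seldom hold both proteins.

1. Divide one milk preparation into matched, detergent-free aliquots.
2. Sonicators vary, so begin by treating aliquots for 0, 5, 10, 20 and 30 minutes. Keep them cool to protect the proteins.
3. Load equal vesicle inputs beside a blank, and record average enzymes per bead.
4. Calculate the fraction left as (treated − blank)/(untreated − blank).
5. Adopt the shortest time at which the reading settles near the blank. A quick burst may leave plenty of detectable fragments.
6. If you can, assay CD9 and CD63 individually. Both should survive, or the loss could reflect damaged epitopes.

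Tween-20 may still help with your dilute whey samples. Titrate it from 0 to 15%, as going higher may add nothing. Keep the untreated reading quantifiable but below about a fifth of the upper limit, and run treated material at the same input and diluted another three- to fourfold. Include blanks and recombinant protein curves at each detergent level to reveal effects on the assay chemistry. When reporting concentrations, give vesicle calibrators the same treatment as samples, or you will overcount.

If you later measure a single cargo protein, do not use disruption as its negative control, because opening vesicles can expose more of it.

The evidence behind these expectations is narrow and concerns CD81/CD63 on purified plasma vesicles, with fragmentation only inferred. Let your own time course and titration decide for milk, and test any stronger detergent, such as Triton X-100, separately.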